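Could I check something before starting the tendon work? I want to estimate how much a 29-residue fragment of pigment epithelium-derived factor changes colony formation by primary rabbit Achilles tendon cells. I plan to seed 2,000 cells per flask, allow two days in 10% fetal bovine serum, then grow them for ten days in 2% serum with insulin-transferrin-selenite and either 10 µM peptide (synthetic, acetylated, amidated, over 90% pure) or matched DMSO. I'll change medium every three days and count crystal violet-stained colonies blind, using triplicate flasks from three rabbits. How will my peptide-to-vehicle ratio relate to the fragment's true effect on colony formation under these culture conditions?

The comparison is peptide against solvent, so I first wonder whether simply adding peptide could feed cells in low serum. At 10 µM, a 29-residue peptide is roughly 30 µg/ml and would release about 0.3 mM amino acids if completely digested. Ordinary medium already supplies several millimolar, and even 2% serum adds roughly 700 µg/ml protein, all renewed every three days. That small supplement shouldn't change how many cells found colonies. Impurities would amount to about 3 µg/ml at most, mainly related peptides, with any trifluoroacetate counterion at tens of micromolar. Neither is a likely mitogen at those levels.

The cells attach before treatment starts, so both arms begin with the same plating efficiency. DMSO is matched and counting is blind. Calculate a ratio from each rabbit's triplicate means, then combine the three on a log scale, treating the rabbit as the replicate.

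Your ratio should be a fair estimate of the fragment's true effect at 10 µM under these conditions, with its precision set mainly by variation between rabbits.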